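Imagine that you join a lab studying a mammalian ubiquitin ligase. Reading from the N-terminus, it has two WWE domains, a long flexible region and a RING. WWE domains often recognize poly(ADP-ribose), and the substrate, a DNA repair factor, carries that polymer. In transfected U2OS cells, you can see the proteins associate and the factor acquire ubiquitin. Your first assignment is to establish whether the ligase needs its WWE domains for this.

Most of you would mutate a conserved aromatic residue in each domain. But suppose the signal vanishes. Have you removed something necessary, or have you attached two broken domains to a ligase that would manage without them? The blot cannot tell you. Nor can the bare RING, because you would have thrown away the flexible region, which may help hold the substrate.

So begin by deleting both WWE domains, stopping at the edge of the second fold. Keep every residue after it. Test binding by co-immunoprecipitation. Test modification by pulling down tagged ubiquitin and probing for the repair factor. Run wild type, vector and a dead RING as well, since the cell has ligases of its own.

If your deletion works at comparable expression, the domains are dispensable in this setting, even if a point mutant fails. If it doesn't, move the boundary and examine self-ubiquitylation before deciding. Test dependence on the polymer separately, because another region might recognize it.

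This advice rests on a small base of qualitative blots, so cross-check with a relative that naturally lacks WWE domains.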